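Calcium channel blockers can reshape the dendritic spike that drives calcium entry. In proximal apical dendrites of layer-5 pyramidal neurons in young mouse cortical slices, N-type block widens single back-propagating spikes and raises their calcium signal by about a quarter over pre-drug levels. The T-type blockers ML218 and NNC 55-0396, applied together, lower calcium by about a third but also reduce spike height. The usual subtraction, which reads the lost signal as the blocked channel's share, assumes an unchanged spike. Here it hides N-type influx and could overstate T-type influx.

**Why does N-type block raise calcium?**

It removes activation of BK potassium channels. With BK already blocked, N-type block lowers calcium by about a fifth. The extra calcium likely enters because early spike widening prolongs influx through other channels.

**Does the T-type result show a large T-type share?**

That is unresolved. The smaller spike could recruit fewer other channels, but this is unproven, and most of the drop could be real T-type influx.

**Does this happen everywhere?**

No. At the same site, L-type block widens the spike only late, P/Q-type block widens it early but inconsistently, and R-type block causes no detectable reshaping. Results also differ between labs, in different settings. N-type block lowers calcium in at least some human layer-2/3 dendrites, and BK block does not detectably change back-propagating spikes in distal rat layer-5 dendrites. Check your own cell type and site.

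**How do I check?**

By default, report only a drug-sensitive fraction. Before assigning a share, compare the spike's height and width at the calcium imaging site before and after each blocker, with a vehicle control. One workable recipe is to load 0.2 mg/mL JPW1114 for 30 minutes, repatch without dye, image at 20 kHz, average four trials per condition, and pool peak-aligned traces across cells. A changed spike undermines subtraction, while an unchanged one supports it.

**What if calcium rises or the spike widens early?**

Early means within 0.5 ms after the spike's peak. Apply 1 μM iberiotoxin locally to block BK, add the calcium blocker (1 μM ω-conotoxin-GVIA for N-type), and compare calcium with iberiotoxin alone. A fall estimates that channel's influx during an already broadened spike, not necessarily its normal share, while a persisting rise points to another cause. Retest N-type block even if calcium initially falls or stays flat, since coupling could hide part of the reduction. This leaves the T-type problem unsolved.

**What should I report?**

If the block is selective, calcium falls and the local spike is unchanged, report an approximate share. Otherwise, report a drug-sensitive fraction and do not rank subtypes.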